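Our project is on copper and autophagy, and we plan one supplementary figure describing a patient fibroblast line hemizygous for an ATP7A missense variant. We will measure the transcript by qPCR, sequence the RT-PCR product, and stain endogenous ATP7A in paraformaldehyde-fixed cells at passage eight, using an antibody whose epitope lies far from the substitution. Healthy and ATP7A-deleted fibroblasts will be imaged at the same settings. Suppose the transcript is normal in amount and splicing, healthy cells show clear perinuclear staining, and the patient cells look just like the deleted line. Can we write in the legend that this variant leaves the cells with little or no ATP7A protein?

I want to know whether missing staining has to mean missing protein. The deleted line shows that the perinuclear signal is specific, and matched settings make the images comparable. The cells are hemizygous, so there is no second allele to consider. A distant epitope makes direct loss of antibody binding unlikely, and passage eight is unremarkable. A normal transcript removes the RNA explanations, leaving degradation of a misfolded protein as a plausible reading.

But I can see ATP7A easily in healthy cells largely because a fairly scarce protein is concentrated in the trans-Golgi network. A missense variant can change that distribution, by being retained in the endoplasmic reticulum or by sitting in peripheral vesicles and the plasma membrane. ATP7A also normally leaves the Golgi when copper rises, and fibroblasts with defective ATP7A accumulate copper. So I have specific reasons to expect that any surviving protein might be dispersed.

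Would I still see it? If the Golgi occupies, say, five percent of a flat fibroblast's area, spreading the same protein across the cell lowers its local signal about twentyfold. That could easily sink into autofluorescence and nonspecific staining, making the cells look just like the deleted line. Neither control tells me the detection limit for diffuse protein, and the RNA results fit degradation and mislocalisation equally well.

Even for a supplementary figure, the distinction matters, because cells containing misplaced and possibly partly active ATP7A are a different model for copper and autophagy from cells lacking it. An immunoblot of whole-cell lysates from the three lines would measure abundance regardless of location, with a dilution series of healthy lysate to show how little I could detect.

On staining alone, I see a real risk of calling mislocalised protein absent. I would run that blot before writing "little or no ATP7A protein", and until then say only that perinuclear ATP7A staining was undetectable.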